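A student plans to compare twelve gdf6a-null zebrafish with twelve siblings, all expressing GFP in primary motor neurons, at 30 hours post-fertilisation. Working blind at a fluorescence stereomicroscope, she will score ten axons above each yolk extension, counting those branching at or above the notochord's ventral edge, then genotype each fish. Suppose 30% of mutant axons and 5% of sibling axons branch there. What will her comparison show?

Her comparison should show clearly more early branching in the mutants, about six times the sibling frequency. With 120 axons per group, she can expect roughly 36 branched axons in mutants and 6 in siblings, or about three per mutant fish against one in every two siblings.

One might wonder whether scoring by eye at a stereomicroscope is sensitive enough. At 30 hours, however, the embryo is thin and nearly transparent, and the ventral primary motor axons form bright, well-separated tracks, one per segment on each side. The notochord provides a clear landmark, and she only has to decide whether each axon branches at or above its lower edge. She may miss very fine twigs, but that would lower the counts in both groups. Even if she missed half of all branches, she would find about 18 against 3, which would probably still be detectable. To lose the effect, she would have to miss most branches, and nothing here suggests that she would.

She should treat the fish as the experimental unit, because axons in one embryo are not independent. Comparing the twelve per-fish proportions in each group with a rank test, or using a binomial model that allows for variation between fish, should give a convincing difference. She can then conclude that loss of gdf6a is associated with increased proximal branching of primary motor axons.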